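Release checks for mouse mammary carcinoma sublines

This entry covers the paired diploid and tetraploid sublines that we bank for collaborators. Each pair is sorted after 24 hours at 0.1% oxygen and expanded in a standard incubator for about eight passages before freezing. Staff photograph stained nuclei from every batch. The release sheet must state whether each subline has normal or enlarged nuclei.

1. Grow never-hypoxic sorted diploids alongside each pair as the size standard. Exposed diploids can gradually acquire tetraploid-sized nuclei despite normal oxygen, so comparing siblings could pass both as normal.
2. Report each subline's median area divided by the standard's median at the same passage. This reveals enlargement shared by both siblings.
3. Measure area and DNA content in all cultures after sorting, at freezing, and before use, because sort labels can become outdated. The drift is unproven in mouse cells, so check for it and confirm that the standard stays steady.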